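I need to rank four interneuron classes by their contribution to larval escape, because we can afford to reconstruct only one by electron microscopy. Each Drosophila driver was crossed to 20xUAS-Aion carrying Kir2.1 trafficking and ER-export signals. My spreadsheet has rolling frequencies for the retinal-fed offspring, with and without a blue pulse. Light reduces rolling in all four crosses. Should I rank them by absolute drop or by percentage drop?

Neither ranking is safe until you know that the unlit larvae are normal. This Aion design can impair behavior without activation. A strong driver in an important class could leave little rolling for light to remove, pushing your best candidate down the ranking. Percentages cannot repair an already disturbed circuit.

First, test driver-only and effector-only larvae alongside each retinal-fed, unlit cross. Wherever they differ, shield the animals from stray light, which Aion integrates over minutes, then give 595 nm closing light and retest.

If a deficit persists, repeat all four crosses with 5xUAS-Aion at the same landing site. That is the sensible starting level for this protein, although it is known to suffice in only one neuron type. Recheck each baseline, confirm recovery after closing, and compare inhibition with GtACR1 under each driver. Then calculate unlit minus lit rolling frequency, with confidence intervals, and rank those differences.

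High expression is not always harmful. If you confirm the winner using KCR1 with the same signals, begin with its validated 20xUAS lines and check their baseline too.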